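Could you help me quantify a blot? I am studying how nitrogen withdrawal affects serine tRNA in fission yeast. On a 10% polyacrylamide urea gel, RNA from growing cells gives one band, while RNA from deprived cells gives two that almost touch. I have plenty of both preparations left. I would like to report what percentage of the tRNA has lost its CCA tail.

Test the 3′ ends before labeling either band. Deacylate your RNA, ligate an adapter with a splint requiring complete CCA, and blot it beside an unligated aliquot. Only intact tRNA should shift.

Position alone can mislead you. In starved Trypanosoma brucei, tailless threonine tRNA runs above the intact form on 8% polyacrylamide/7 M urea, although it is three nucleotides shorter. That does not establish the order for your yeast tRNA, so measure it. When sequencing and a refeeding time course support the assignment, report 100 × trimmed/(trimmed + intact).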